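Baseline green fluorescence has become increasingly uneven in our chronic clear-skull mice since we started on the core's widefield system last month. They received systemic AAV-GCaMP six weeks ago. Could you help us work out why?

My best bet is that expression is still rising unevenly, since systemic AAV-GCaMP can keep building for weeks. Changes in the skull preparation come a close second. First, though, image a uniform fluorescent slide at your usual settings, then image a mouse twice, rotating or shifting it between acquisitions. A pattern that stays fixed on the camera belongs to the rig, while one that follows the anatomy belongs to the mouse.

1. Expression differences produce smooth regional brightening, often similar in both hemispheres, with sharp vessels and unchanged reflectance. Compare early and recent raw images at matched settings. If bright regions still respond normally to sensory stimulation, carry on with pixelwise ΔF/F. If they become sluggish or show large, stereotyped events, suspect overexpression and lower the dose next time.

2. Skull clouding or lifting cement produces irregular patches with blurred vessels, also visible in green reflectance. Look under a dissecting scope for bubbles, scratches, blood and whitening. Cleaning and a fresh thin clear coat fix surface damage, but deeper separation needs repair. Have the vet check any fluid or inflammation.

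3. Illumination can drift on a shared system, giving a gradient or hotspot in the same place across mice. Ask the core to check LED alignment and filter seating, and keep head angle and focus consistent.

4. Local tissue damage or a vascular change is less likely, but consider it if a patch has lost its responses under clear skull. Histology for GCaMP and glial markers in one affected mouse is the fallback if imaging doesn't settle it.

Your existing data are probably usable. Subtract the camera's dark offset, calculate ΔF/F within each session, correct for hemodynamics, and mask poor regions consistently across weeks. Normalization cancels uneven gain but not added background or blur, so be cautious about longitudinal amplitude changes. From now on, save a dark frame, slide image and reflectance image at every visit.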